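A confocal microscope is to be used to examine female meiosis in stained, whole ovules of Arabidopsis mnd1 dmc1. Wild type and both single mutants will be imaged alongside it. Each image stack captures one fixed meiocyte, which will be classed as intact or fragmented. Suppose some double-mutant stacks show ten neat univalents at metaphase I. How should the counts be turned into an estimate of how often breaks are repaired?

Start from what a stack records, which is the damage visible at the moment of fixation. Cells that end meiosis with broken chromosomes come from two groups: those already fragmented in the first division, and those whose damage shows only after sisters separate. Counting neat univalents credits the second group with repair, however many stacks you collect.

That group is substantial in male mnd1 dmc1, where a large minority of cells look intact in meiosis I but almost all have fragments in the second division. Whether ovules behave likewise is not established, so measure the gap.

For each plant, calculate A, the fragmented fraction at metaphase I to anaphase I, and B, the fragmented fraction at anaphase II. Use spreads to judge fragments and chromatid links, and exclude metaphase II from B because sisters are still joined. Score all three controls too, without counting unequal sets of whole chromosomes as broken.

If B clearly exceeds A, then 1 − A overstates rescue. Base your estimate on anaphase II cells free of fragments and links, and call them repaired only if breaks formed.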